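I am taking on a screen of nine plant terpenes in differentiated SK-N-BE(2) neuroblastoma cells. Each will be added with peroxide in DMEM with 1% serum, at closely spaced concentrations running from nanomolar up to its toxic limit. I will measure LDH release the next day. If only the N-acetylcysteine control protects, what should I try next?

Most people would suspect a missed dose window, but the dense, wide series makes that unlikely. What never varies is the environment in which these different molecules must act. An inherited setting tends to suit the established standard and shortchange candidates with other needs. RNA-making enzymes that prefer mild acid look weak in the alkaline buffer devised for the standard enzyme. With DMEM as my buffer and N-acetylcysteine as my standard, I might abandon a useful series.

There is a close precedent, though it rests on one compound and has no explanation. In SH-SY5Y cells, low-serum DMEM can hide carnosic acid's protection, which appears in Neurobasal even with simultaneous dosing. N-acetylcysteine rescues in both, so its success wouldn't clear my medium.

To learn whether my line behaves likewise, I'll change medium before trying pretreatment. Cells will go into Neurobasal-A with 0.4% antioxidant-free B27 a day ahead, beside a DMEM set. I'll recheck toxicity, match the peroxide injury, and repeat the terpenes with 5 µM carnosic acid included.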